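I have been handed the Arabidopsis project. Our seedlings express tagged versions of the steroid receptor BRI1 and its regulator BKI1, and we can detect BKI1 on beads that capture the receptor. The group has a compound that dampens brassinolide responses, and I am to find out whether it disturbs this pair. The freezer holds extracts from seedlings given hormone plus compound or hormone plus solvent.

Before thawing anything, I need to think about the hormone. Brassinolide makes BKI1 leave BRI1. A compound that stops this would give me a heavier BKI1 band than solvent does, and the frozen extracts could not tell me whether binding was already higher beforehand. Animal cells offer a parallel, since CGS9343B prevents EGF from releasing calmodulin from overexpressed KSR1 without changing resting binding. That says nothing certain about our compound, so I have to test it.

I will lower the seedlings' own steroid levels, add brassinolide alone, and sample over time to find when release is complete. Then I will grow three independent batches for solvent and compound, each with and without hormone. Differences made in cells can persist through extraction, provided my buffer preserves the resting pair.

For each lane I will divide BKI1 by captured BRI1, with resting solvent set to 1. Matching baselines, with a hormone-induced drop only in solvent, would indicate blocked release. I must also check seedling health, protein abundance and receptor activation, because failed hormone perception would look the same.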